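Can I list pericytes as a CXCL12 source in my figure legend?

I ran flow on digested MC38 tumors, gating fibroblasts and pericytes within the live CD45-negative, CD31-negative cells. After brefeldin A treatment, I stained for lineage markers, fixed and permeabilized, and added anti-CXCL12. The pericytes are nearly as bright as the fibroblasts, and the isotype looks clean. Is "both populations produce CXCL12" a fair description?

Your only CXCL12 stain came after permeabilization, and this chemokine clings to receptors and heparan sulfate. The antibody therefore saw whatever the pericytes had collected on their surfaces as well as anything inside. Brefeldin A does not strip bound ligand, and a clean isotype is no help because captured CXCL12 is real antigen.

For now, say that both populations stained positive in an assay that cannot separate synthesized from surface-bound protein.

To claim more, repeat with paired aliquots. Stain one cold and intact before fixing and permeabilizing, and the other after permeabilizing, with matched antibody and settings. Remove each aliquot's own background from its medians. Total minus surface then approximates internal protein, and surface divided by total gives the share outside. That share can exceed half, but the evidence is narrow and fixation makes the arithmetic rough, so measure it in both gates.

Finally, check Cxcl12 RNA in each population, as internal protein can come from uptake. Internal protein plus transcript supports production, whereas mainly surface staining with scant RNA suggests capture.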